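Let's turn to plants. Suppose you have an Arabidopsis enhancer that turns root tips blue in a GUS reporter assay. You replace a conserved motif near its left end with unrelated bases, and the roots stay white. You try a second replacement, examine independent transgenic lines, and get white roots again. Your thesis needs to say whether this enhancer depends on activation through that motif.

What should you build next? Build an enhancer with that whole end missing. Your second replacement guarded against creating a new binding site, but both replacements might leave a faulty protein complex that shuts down everything around it.

So cut past the motif, preferably at two endpoints, and grow these lines alongside the intact control. Count stained lines out of all transgenic lines, noting pattern and strength. If staining drops, activation is supported, though you removed neighbors too. If the tips are blue, the rest can manage without that input.

Why, then, were your mutants white? Flip 50 to 80 base pairs around the motif, in both normal and mutant versions, and repeat with other breakpoints. If both versions stain, that favors local disruption. We have little evidence about how common this is, so test it in your plant.

And don't discard your activator yet, especially if flipping fails. Your cut may have removed a repressor along with it. Mutate the neighbors, alone and with your original replacement. Stronger or recovered staining points to that repressor.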